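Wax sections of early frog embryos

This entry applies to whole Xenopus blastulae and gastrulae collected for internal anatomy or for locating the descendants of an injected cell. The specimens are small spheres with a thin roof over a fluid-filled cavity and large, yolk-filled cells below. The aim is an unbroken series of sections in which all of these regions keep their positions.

1. Fix for at least one hour in MEMFA to preserve the structure.
2. Keep in 70% ethanol for 24 hours to begin removing water.
3. Use absolute ethanol and then absolute isopropanol, one hour each, because residual water hinders clearing.
4. **Clear overnight, for 12–16 hours, in pure xylene at room temperature.** This is the step to protect. Small size and the familiar warning about brittleness suggest half an hour, yet long clearing is reported to make yolky stages easier to cut. Yolk probably exchanges solvents slowly, although this has not been tested.
5. Allow one hour in paraffin at 65°C to replace the xylene, then embed and section at 8–10 μm.
6. Examine spare embryos before processing valuable ones, checking the vegetal yolk and cavity roof. Crumbling need not mean too much xylene, so first look for incomplete dehydration, clearing or infiltration.

Support for this schedule is qualitative. Do not assume that it helps with older, yolk-poor tissue, other fixatives or extended hot wax. Biotin-dextran tolerates it, but test any other label.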